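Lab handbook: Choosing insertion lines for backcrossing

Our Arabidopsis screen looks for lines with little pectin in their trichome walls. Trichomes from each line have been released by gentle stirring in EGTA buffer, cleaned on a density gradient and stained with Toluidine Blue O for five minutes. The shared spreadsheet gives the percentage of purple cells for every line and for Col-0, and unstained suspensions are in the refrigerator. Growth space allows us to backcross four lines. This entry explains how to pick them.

Restain for at least an hour before ranking the lines. Most stirred trichomes are still pale after five minutes even when they contain pectin, probably because undamaged walls admit the dye slowly. The existing scores could therefore lead you to backcross the least permeable lines. Gradient cleaning does not remove this delay.

1. Wash each suspension into phosphate-buffered saline. Dispense 20 µL aliquots with a cut tip so that the branched cells pass freely.
2. Add 20 µL of 0.02% (w/v) aqueous Toluidine Blue O. The resulting 0.01% is a conventional starting concentration.
3. Incubate separate aliquots in the dark for 5, 30, 60 and 120 minutes. An hour works for stirred trichomes, but the evidence is qualitative and your lines may differ.
4. Rinse briefly if the background interferes, mount in buffer and view under bright field. Count pinkish purple walls as positive for acidic polysaccharides. Tally faint and clear cells separately so that partial staining remains visible in the record.
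5. Adopt one time, an hour or longer, at which the positive fraction has stopped rising in every line. Earlier scores can reflect fragility or permeability.
6. Stain an aliquot vortexed with glass beads. It should mostly color within five minutes, confirming that the dye works. Its speed does not mean that it has more pectin.
7. Stain another aliquot of each line with Ruthenium Red, which colors stirred and vortexed trichomes evenly. Red walls alongside a pale Toluidine Blue sample mean that pectin is present and the Toluidine Blue conditions need adjusting.
8. Shortlist lines that are weak with both Ruthenium Red and prolonged Toluidine Blue. Confirm them chemically, for example by measuring uronic acids, and backcross up to four with the largest confirmed deficits.

Record the other lines as showing no depletion by staining, since these dyes cannot exclude partial pectin loss.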